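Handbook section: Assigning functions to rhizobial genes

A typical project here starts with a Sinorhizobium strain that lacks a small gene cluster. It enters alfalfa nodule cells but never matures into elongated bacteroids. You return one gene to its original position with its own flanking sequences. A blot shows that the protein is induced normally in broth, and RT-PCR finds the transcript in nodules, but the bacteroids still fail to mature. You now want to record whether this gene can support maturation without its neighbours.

Measure the protein in bacteria from nodules before recording a verdict. The blot describes expression in broth, and RNA in a nodule does not show that protein accumulates there.

1. Restore the intact cluster in the deletion strain and confirm that it rescues. Keep the original order and spacing, because separately reassembled genes may be expressed differently.
2. Inoculate plants in parallel with wild type, the deletion, the single-gene strain and the whole-cluster strain, so that all share the same conditions.
3. Harvest when wild type normally makes the protein. If expression begins before the strains diverge, sample then too, since an early absence is hard to blame on arrest.
4. Stain nodule bacteria by immunofluorescence, which resolves individual cells in mixed material. Include cultured single-gene cells at identical settings to show that the stain works. Broth with plant extract cannot replace nodules, because it may lack the conditions that matter.
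5. Set background using deletion bacteria from nodules, which carry the same plant debris and nonspecific signal.
6. Assign stages by morphology, since staging by the test protein would be circular. Within each stage, compare intensity, location and the fraction of positive cells. Use the whole-cluster strain, ideally matched for copy number, as the standard for adequate expression.
7. Write "insufficient alone in this background" only if the protein is properly expressed and the whole cluster rescues. If it is missing from a stage that stains in controls, suspect the construct. If cells never reach the expressing stage, its absence could be either the cause or the result of arrest. Whenever protein is absent or unmeasured, write "construct did not rescue; sufficiency unresolved."

This precaution rests on limited evidence from Leishmania, and how often it matters in rhizobia is unknown. The staining tells you whether it matters for your strain.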